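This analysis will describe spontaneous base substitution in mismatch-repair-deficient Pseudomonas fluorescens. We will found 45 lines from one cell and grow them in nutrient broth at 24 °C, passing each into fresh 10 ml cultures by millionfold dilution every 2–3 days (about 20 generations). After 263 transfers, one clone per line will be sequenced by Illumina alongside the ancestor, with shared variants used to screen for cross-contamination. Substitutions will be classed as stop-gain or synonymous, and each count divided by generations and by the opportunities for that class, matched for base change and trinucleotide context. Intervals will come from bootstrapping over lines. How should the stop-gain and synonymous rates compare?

The obvious expectation is that the two rates will match, since replication errors take no account of coding consequences and we have corrected for opportunity and sequence context.

That requires mutations to survive regardless of their effect on fitness, so selection between transfers could undo it. Single-cell bottlenecks would keep selection weak, but a grown 10 ml culture holds roughly 10^10 cells, and a millionfold dilution passes on about 10^4. At that size, over some 5,260 generations, even a mutation costing a few tenths of a percent is efficiently removed. Many stop-gains will cost that much or more, whereas most synonymous changes are nearly neutral. Stops in dispensable genes will persist, and a few beneficial ones will sweep, but these are unlikely to make up the deficit. Picking one clone at the end cannot recover what was lost.

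We therefore expect the stop-gain rate to fall below the synonymous rate, and will read the gap as purifying selection. The synonymous rate will be our estimate of mutation, and an unbiased spectrum would require single-colony transfers.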